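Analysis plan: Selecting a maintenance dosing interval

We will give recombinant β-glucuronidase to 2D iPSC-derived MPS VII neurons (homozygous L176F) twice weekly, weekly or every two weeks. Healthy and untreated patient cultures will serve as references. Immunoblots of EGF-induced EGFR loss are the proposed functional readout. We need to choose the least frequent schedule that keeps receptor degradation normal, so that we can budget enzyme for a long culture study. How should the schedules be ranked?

Make ligand-induced loss of the coxsackievirus and adenovirus receptor (CAR) the primary endpoint. It fails in these neurons and recovers with enzyme. EGFR loss is normal even without treatment, so it would pass every schedule and select the sparsest by default.

Measurements. At the end of each dosing interval, stimulate CAR with canine adenovirus type 2 fiber knob and EGFR with EGF, including ligand-free wells in every arm. Use differentiated neurons, as this patient's progenitors lose both receptors normally. Pilot CAR harvests at 0, 0.5 and 2 hours, and fix a time giving clear healthy loss, expected to exceed half.

Calculation. From loading-normalized bands, compute loss as L = 1 − (stimulated/unstimulated). For CAR, compute rescue as (L treated − L untreated)/(L healthy − L untreated), with independent differentiations as replicates. Report EGFR alongside it, and make no claim about unmeasured receptors.

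Decision. Set an acceptable margin around full rescue before unblinding, and budget for the least frequent schedule whose CAR rescue stays within it.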